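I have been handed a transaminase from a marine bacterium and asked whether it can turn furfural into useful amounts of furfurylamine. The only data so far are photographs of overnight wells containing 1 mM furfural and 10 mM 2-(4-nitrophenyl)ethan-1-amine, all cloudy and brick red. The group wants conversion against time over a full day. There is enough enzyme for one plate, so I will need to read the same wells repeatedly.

That cloudiness is precipitate, and mixing it up before reading would give me only semi-quantitative numbers. I need it deposited as a transparent layer, which it will form on an adhesive seal.

So I will cover the 200 µL reactions with clear adhesive PCR film, take a baseline, and shake the plate upside down at 37 °C and 600 rpm, making sure the liquid meets the adhesive. For each measurement I will turn it upright, average nine positions per well at 440 nm, and flip it back. One film stays on all day. Swapping it would throw away the color collected so far.

Alongside, I need blanks and 0.1–1.0 mM pyruvate standards, treated identically and given about 24 hours to finish. Their line gives product as (blank-corrected absorbance − intercept) / slope, which I divide by the starting furfural concentration. Even full conversion just fits the 1.0 mM quantitative limit.

I should first test our film for leaks and linearity. Since the color reports donor consumed, I will also confirm the final furfurylamine yield by HPLC.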